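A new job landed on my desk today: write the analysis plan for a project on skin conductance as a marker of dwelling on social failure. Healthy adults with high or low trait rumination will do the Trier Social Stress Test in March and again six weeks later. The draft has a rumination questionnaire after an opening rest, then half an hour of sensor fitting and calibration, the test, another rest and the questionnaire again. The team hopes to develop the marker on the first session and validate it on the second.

A repeated social stressor can still raise heart rate, stress and negative affect while producing almost no reliable rumination increases over an early baseline. Our validation session might therefore contain hardly any responders. But scores can also fall before the stressor starts, so our half hour of calibration could conceal a real rise. I need to tell these possibilities apart.

First, I will add a rumination rating immediately before the test. I will keep the opening rating and match the two rest periods, because the added rating does not follow rest and the final one does.

Second, I will plan for only a few percent of reliable increases over the early baseline at session two, possibly none. My simulations must include zero and negative mean changes. Validating in fresh volunteers would be safer.

Third, I will calculate everyone's reliable change index, (post − pre) / (SD × √(2 × (1 − r))), against both baselines. SD is the baseline standard deviation, r is the questionnaire's reliability, and the denominator stays constant across sessions. Within each session and trait group, I will tally increases above 1.96, decreases below −1.96 and unchanged cases. About a third of high ruminators might end reliably below the early baseline on their return. I cannot call that a reversal when the drop may have happened during calibration.

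Fourth, I will plot raw scores by session and compare baselines. A higher start in session two would suggest anticipation.

Finally, I will set the decision rule now. If, against both baselines, increases are near the 2.5% expected from error and the mean does not rise, session two cannot validate a marker of induced rumination.

These expectations rest on one laboratory's mostly young, female volunteers, and the early dip is unconfirmed for second visits alone. I will ask to pilot both sessions.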